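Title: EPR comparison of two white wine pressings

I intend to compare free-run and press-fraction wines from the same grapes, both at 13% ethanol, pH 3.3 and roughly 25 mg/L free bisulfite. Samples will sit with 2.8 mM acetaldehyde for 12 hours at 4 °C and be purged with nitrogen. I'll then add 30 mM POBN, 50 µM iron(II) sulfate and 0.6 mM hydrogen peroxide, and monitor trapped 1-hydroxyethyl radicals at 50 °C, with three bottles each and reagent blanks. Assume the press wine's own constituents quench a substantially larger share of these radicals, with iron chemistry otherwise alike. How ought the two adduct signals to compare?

Iron(II) and peroxide produce an oxidant that reacts mainly with ethanol, giving 1-hydroxyethyl radicals. Both wines contain about 2.2 M ethanol, and their pH and iron chemistry match, so they should generate these radicals at similar rates. Each radical can then be trapped by POBN, giving an EPR-visible adduct, or be lost to another reaction. The signal therefore depends on the share that POBN captures.

Bisulfite is worth considering because it consumes peroxide and could suppress both signals enough to obscure a difference. However, 25 mg/L is only about 0.3–0.4 mM, so 2.8 mM acetaldehyde provides roughly a seven- to ninefold excess. The two bind tightly at wine pH, and 12 hours is ample even in the cold. Little free bisulfite should remain, and the wines start with the same amount, so it should not distort the comparison. Purging likewise reduces competition from oxygen in both.

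That leaves quenching by the wines' own constituents. POBN at 30 mM is a strong competitor, but you have specified that the press wine intercepts a substantially larger share of the radicals, and those radicals cannot also form the adduct. As an illustration, if quenching took 20% in the free-run wine and 50% in the press wine, the press wine would form adduct at about five-eighths of the free-run rate. Extra phenolics can sometimes raise radical production by recycling iron, but your assumption of matching iron chemistry excludes that here.

Compare blank-corrected amplitudes and areas over the same time window, treating the three bottles as your replicates. Both wines should show the same six-line spectrum, since the trapped species is the same. The press wine should give the weaker signal, with a slower initial rise, a lower maximum and a smaller integrated area than the free-run wine.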